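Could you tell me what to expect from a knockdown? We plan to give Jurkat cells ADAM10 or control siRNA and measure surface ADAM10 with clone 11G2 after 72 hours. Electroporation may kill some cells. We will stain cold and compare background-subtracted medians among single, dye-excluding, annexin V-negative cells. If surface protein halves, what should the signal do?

You are judging quantity through one epitope in stressed cultures, so I would first ask whether it could be more hidden in one group. That would make the group look poorer in protein than it is. With 11G2, apoptotic T cells turn nearly negative even while ADAM10-dependent shedding goes up, probably because external phosphatidylserine brings the epitope against the membrane. By itself, the clone can't compare them with live cells.

Your annexin gate, though, removes phosphatidylserine-exposing cells from both samples. The cells being compared should escape the problem, however many others die. Expect roughly half the control signal, and use your normal staining and analysis.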